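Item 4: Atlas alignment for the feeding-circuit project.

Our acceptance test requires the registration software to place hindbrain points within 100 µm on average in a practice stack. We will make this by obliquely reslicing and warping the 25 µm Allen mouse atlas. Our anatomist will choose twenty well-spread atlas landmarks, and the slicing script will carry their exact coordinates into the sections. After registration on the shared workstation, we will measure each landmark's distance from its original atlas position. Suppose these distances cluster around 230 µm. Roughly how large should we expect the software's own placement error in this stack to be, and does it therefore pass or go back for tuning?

Each measured distance compares two versions of one point. The reference stays in the atlas, while its copy passes through reslicing, warping and registration. Anything besides registration that separates them would have to be discounted before the software is blamed.

The usual candidate is human uncertainty in finding the same landmark twice. Here, however, the anatomist chooses each point only once, and the script carries its exact coordinates into the sections. A point placed slightly off the intended nucleus is still the same point at both ends, so there is no annotation error to subtract. Likewise, any anatomical inaccuracy in the atlas is common to both positions and adds no distance.

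Sampling contributes little. Rounding to a 25 µm grid shifts a point by at most about 22 µm in three dimensions, and even subtracting that in full leaves more than 200 µm. The imposed tilt and warp deserve no allowance, since undoing them is the task being tested. Twenty landmarks make a modest sample, but well-spread points clustering around 230 µm cannot be explained by a few outliers, and give no reason to expect a hindbrain mean below 100 µm.

What the two images share is their source. The practice stack inherits the atlas's contrast and anatomy, without the staining variation or tears of real tissue. That tends to make registration easier, so it could limit the meaning of a pass, but it cannot excuse a failure.

The software's own mean placement error in this stack should be taken as roughly 230 µm, a little over twice the 100 µm limit. This follows with high confidence because the true coordinates are known exactly. It fails the acceptance test and goes back for tuning.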